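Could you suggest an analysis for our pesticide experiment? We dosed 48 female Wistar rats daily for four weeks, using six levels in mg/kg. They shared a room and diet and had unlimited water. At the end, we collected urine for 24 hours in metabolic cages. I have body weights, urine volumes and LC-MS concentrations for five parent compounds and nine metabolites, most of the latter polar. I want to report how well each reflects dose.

Use concentration as your default, and switch an analyte to amount excreted only if your data show a convincing improvement.

It is natural to expect that multiplying by volume will clean up the curves. With a design like yours, it can weaken more than half of them. Your housing and day-long collection have probably evened out much of the dilution, while urine left on the funnels makes volume an imperfect measurement. Parent compounds and lipophilic metabolites are most at risk. Even your polar metabolites may pick up only about 0.05 in R² or less, and some may decline. A middling fit can just as well reflect uptake, metabolism or assay recovery.

These expectations rest on sparse evidence, so work through the following for every analyte.

1. Plot volume against dose. If it shifts, conversion will alter the dose signal along with the noise. If the treatment affects the kidneys, disregard the sizes I gave above.

2. Compute amount as concentration × volume. Since you dosed per kilogram, also divide by body weight if weights differ.

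3. Keep the detected values and center log concentration and log volume on their dose-group means. Call the results c and v. The residual variance of log amount is Var(c) + Var(v) + 2Cov(c,v), so the covariance must be negative enough to pay for the added volume variance.

4. Regress c on v. Pure dilution gives −1, flow independence gives zero, and you need a slope below −0.5 to reduce log-scale scatter.

5. Fit each measure against dose using identical animals. Resample rats within groups a couple of thousand times, and take the middle 95% of the R² differences. Retain concentration if that interval includes zero or favors concentration.

6. Examine rank correlation and overlap between neighboring doses. If the highest groups merge, look for a plateau before suspecting dilution.

Should you later report the fraction of dose excreted, use amounts whatever the fits show.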